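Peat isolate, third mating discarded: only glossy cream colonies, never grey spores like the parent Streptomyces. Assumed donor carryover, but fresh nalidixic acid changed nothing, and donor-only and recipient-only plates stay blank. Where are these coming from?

They could well be your exconjugants, so keep the next lot, and hold the plates for at least ten days. They appear only when both partners are present and ignore fresh nalidixic acid, which is what real exconjugants would do. The magnesium or calcium added to mating agar can reversibly make some isolates glossy, creamy and nonsporulating. Streptomyces also often stays bald under an overlay or in a film of donor cells.

The quickest check is a wet mount. Streptomyces shows branching hyphae, whereas E. coli shows rods. Nalidixic acid can make E. coli filamentous, so look specifically for branches. Don't rely on texture, since normally tough Streptomyces colonies can turn soft on these salts.

If they're mycelial, crush six to eight and streak them on the parent's best sporulation medium with nalidixic acid and no added magnesium or calcium, both with and without your selective antibiotic. Put the parent alongside and allow up to two weeks. Grey spores on both would mean the mating plate was holding them back, while spores only without selection suggest lowering the dose. Once they're purified, confirm by PCR for the construct, with an E. coli specific reaction such as uidA to exclude donor DNA. If they remain bald, compare empty vector exconjugants to separate an effect of the insert from one of the backbone, and try another integration site or replicon if the backbone is responsible. Bald clones can be stored as mycelium in 20% glycerol at minus 80 °C.

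If they're rods, the next likeliest explanation is donor surviving in the shelter of the recipient lawn, which the donor-only control wouldn't reveal. Overnight growth on LB at 37 °C and a positive uidA PCR would support that. Use tenfold less donor and check that the overlay delivers 25 micrograms of nalidixic acid per ml of agar, or switch to a DAP-dependent donor such as WM6026, bearing in mind that it methylates DNA.

Less likely, a companion bacterium in the peat isolate's stock is accepting the plasmid. Sequencing 16S from one colony would identify it, and you'd then repurify the parent from single colonies.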